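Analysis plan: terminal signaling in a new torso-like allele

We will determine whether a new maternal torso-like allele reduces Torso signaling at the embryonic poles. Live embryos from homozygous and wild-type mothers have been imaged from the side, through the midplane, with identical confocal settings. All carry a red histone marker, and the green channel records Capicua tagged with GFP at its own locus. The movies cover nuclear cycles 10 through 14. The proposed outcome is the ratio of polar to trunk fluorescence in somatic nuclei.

Suitability of the outcome. Pole-to-trunk ratios can mislead when the readout is a strongly expressed PIP3 sensor such as GFP:Grp1[PH]. That probe can remain enriched at the poles, and even spread, without Torso signaling, possibly because it binds other lipids. Such experiments call for membrane-to-cytoplasm ratios in individual buds, followed over time and compared at cycle 10 metaphase. Our fluorescence comes from Capicua itself, a repressor that leaves nuclei and is degraded in response to Torso signaling. No lipid-binding probe is involved, so we will use the ordinary regional comparison.

Procedure.

1. Code the filenames so that the analyst cannot see genotype. Exclude embryos that are damaged, unfertilized or saturated in the green channel.
2. Use the histone channel to select a frame ten minutes into cycle 14 interphase, so that nuclei are intact and stages match.
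3. Segment the somatic nuclei from that channel, leaving out pole cells and yolk nuclei.
4. Subtract background measured in embryos lacking GFP under the same settings.
5. Average nuclear GFP within the terminal 10% of egg length at each end, and within a trunk region spanning 40% to 60%.
6. Divide each polar mean by the trunk mean, giving one anterior and one posterior ratio per embryo.
7. Compare posterior ratios between genotypes with a two-sided Mann–Whitney test. Treat the anterior ratio as secondary, and display every embryo.
8. Process embryos from torso null mothers in the same way as a reference for complete loss of signaling.

Interpretation. Wild-type ratios should lie well below one, because active Torso clears Capicua from terminal nuclei. A shift toward one in the new allele will be read directly as reduced terminal signaling. We will report the size of the shift with a confidence interval.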